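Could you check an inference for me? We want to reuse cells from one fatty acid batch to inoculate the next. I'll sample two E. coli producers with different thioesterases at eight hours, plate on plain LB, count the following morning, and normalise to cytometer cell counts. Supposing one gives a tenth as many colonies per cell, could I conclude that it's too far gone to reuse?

Many would ask whether the cultures were equally dense, but your normalisation covers that. I'd look instead at the timetable, which was made for vigorous subjects and is being applied to burdened ones. A borrowed deadline fails the slow along with the incapable. Plant engineers meet this with the bioplastic PHB: leaves harvested when fluorescent reporters peak can contain no detectable polymer, even though the construct works.

Your deadline comes from healthy E. coli, and any survivor needing longer would be counted as dead. You could conclude only that fewer cells make colonies overnight, and might discard the strain with more survivors.

Cells stressed by their product can go on yielding new colonies for about five days, probably because they resume growth after varying delays. The wait differs between thioesterase strains, and the laggard is sometimes far more viable, though it needn't be. After your morning count, keep the plates from drying at room temperature and mark newcomers daily. Allow five days or more, until each strain has had two consecutive days with none. Then judge reuse on two separate numbers, the final culturable fraction and the time to plateau.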